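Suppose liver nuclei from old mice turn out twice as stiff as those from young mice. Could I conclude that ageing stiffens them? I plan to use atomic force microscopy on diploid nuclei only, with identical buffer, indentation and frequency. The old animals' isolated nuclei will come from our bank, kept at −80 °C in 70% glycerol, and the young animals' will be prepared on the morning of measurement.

Best answer: Most readers will ask about liver ploidy rising with age, but restricting yourself to diploids removes that objection. I would look instead at the different routes your groups take to the instrument. Identical conditions during a measurement don't erase earlier handling, and whatever persists gets credited to the variable you meant to study.

Here, only the old nuclei pass through the freezer. Human cell-line nuclei banked that way can stay about a quarter narrower and a third lower after returning to their buffer, by an unknown mechanism. Smaller nuclei also tend to have higher apparent moduli, and extrapolating that trend suggests that storage could produce a doubling. Whether mouse liver nuclei respond similarly needs checking, but your result couldn't distinguish ageing from banking.

Compare absolute stiffness only between nuclei stored alike, so either bank the young ones too or prepare both ages fresh. Also split one young preparation, and measure width, height and stiffness on at least 20 fresh and 20 thawed nuclei, at your usual delay after thawing. That should reveal what storage alone contributes. In the age comparison itself, fit each nucleus using its own dimensions, and plot modulus against size for both groups.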